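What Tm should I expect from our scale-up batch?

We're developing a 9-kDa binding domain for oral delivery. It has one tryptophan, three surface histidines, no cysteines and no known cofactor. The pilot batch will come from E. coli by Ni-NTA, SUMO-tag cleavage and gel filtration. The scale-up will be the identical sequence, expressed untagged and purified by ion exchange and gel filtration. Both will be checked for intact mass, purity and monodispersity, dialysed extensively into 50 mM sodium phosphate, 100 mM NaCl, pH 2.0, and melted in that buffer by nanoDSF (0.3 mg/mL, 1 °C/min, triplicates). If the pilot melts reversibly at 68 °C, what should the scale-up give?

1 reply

A reversible melt reflects the molecule and the solution it sits in, so the batches should differ only if one purification route leaves something behind that is still there, and still matters, in the capillary.

The obvious candidate is nickel. Your pilot passes over Ni-NTA, and three surface histidines could form an accidental metal site that stabilises the fold. At neutral pH that would deserve attention. At pH 2.0, though, the imidazoles are about four units below their usual pKa and are protonated, so they cannot hold nickel appreciably. There are no cysteines to offer another site, and extensive dialysis removes whatever is released. The 68 °C is very unlikely to include a metal contribution.

Then there is the N-terminus. SUMO cleavage leaves the intended first residue, whereas direct expression in E. coli can leave an initiator methionine, sometimes formylated. That can shift the stability of a small domain. But you specify identical sequences, and an extra 131 or 28 Da would be obvious in the intact mass you are already measuring, so this is covered.

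Counterions matter too, because a protein in acid is strongly positive and anions such as sulfate can stabilise it substantially. Here both batches are thoroughly exchanged into the same phosphate and chloride, which erases the difference between their elution buffers. The same dialysis clears residual imidazole. As for the readout, your single tryptophan reports on the same environment in each batch, at the same concentration and heating rate, and the purity and monodispersity checks leave little room for a contaminant or oligomer to move the transition.

Expect the scale-up to melt reversibly at 68 °C, give or take about a degree for ordinary preparation and instrument variation. I would be surprised by anything much outside that, and I see no reason to add a chelation step or further controls to the comparison you have described.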